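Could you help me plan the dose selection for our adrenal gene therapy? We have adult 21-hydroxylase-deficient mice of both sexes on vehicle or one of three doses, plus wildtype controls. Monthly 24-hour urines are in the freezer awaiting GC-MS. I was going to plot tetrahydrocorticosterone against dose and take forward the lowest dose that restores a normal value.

Base the curve on tetrahydroprogesterone with three added hydroxyls, provisionally at 6, 11 and 16, which is elevated in deficient mice of either sex. Tetrahydrocorticosterone is undetectable even in wildtype males, so untreated males would already meet your definition of normal. Reserve it as support in females.

Locate the hydroxylated metabolite in full scans of vehicle and wildtype urine, since panels modeled on human metabolism underestimate mouse hydroxylation. Then fit each sex separately. Its response to therapy is unproven, so confirm that it follows plasma progesterone before choosing a dose.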